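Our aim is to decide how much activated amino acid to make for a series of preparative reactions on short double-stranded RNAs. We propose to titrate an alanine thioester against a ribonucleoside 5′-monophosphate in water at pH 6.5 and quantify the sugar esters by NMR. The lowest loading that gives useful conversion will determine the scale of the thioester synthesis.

The loading curve will instead come from the unprotected nucleoside, which is acylated at its diol and hardly at all at its 5′-hydroxyl. A phosphate monoester inhibits diol acylation, likely through a higher pKa, while RNA's phosphodiesters do not. The proposed titration would exaggerate our reagent needs.

At each loading, yield will be diol esters divided by all nucleoside species after 18–24 hours. As agreement between laboratories is incomplete, we will compare nucleoside, monophosphate and duplex at verified pH. Matching nucleoside and duplex yields and sites will justify scaling from the nucleoside. Otherwise, we will titrate the duplex.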